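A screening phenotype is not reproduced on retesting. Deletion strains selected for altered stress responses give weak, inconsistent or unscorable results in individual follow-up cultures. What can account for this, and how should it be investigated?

The likeliest explanation is that many hits were noise or effects of the screening format. Strains picked for extreme scores tend to look milder on retesting, and plate position, neighbouring colonies, inoculum size or competition in a pool can create phenotypes that vanish in individual culture. Slow growers also masquerade as stress sensitive. Check the original data for replicate agreement and clustering by plate, and normalise each strain to its own untreated growth.

Next, the follow-up may be delivering a different stress. Effective dose changes with cell density, growth phase, medium, pH, aeration and reagent age, and agar and liquid often disagree. Unscorable results particularly suggest a dose that kills everything or affects nothing, or strains too sick to assay.

The strains themselves may also be wrong. Libraries contain misplaced and mixed wells, aneuploids and secondary mutations, and sick deletions acquire suppressors during passage. A phenotype can therefore disappear as a suppressor takes over, or never have belonged to the deletion.

The quickest way to separate these is to run wild type, a known sensitive mutant and several hits through a twofold dose series, in both the original and follow-up formats. Use three colonies per strain, freshly streaked from frozen stock and matched for growth phase and density. If the controls fail, fix the assay, aiming for roughly 20 to 30% wild-type inhibition to detect sensitivity and much stronger inhibition for resistance. If only the original format works, the effect depends on conditions, and randomising positions will expose plate artefacts. Disagreement between colonies points to a mixed or evolving stock. Consistently wild-type behaviour in both formats suggests a false positive, once PCR confirms both the deletion junctions and loss of the gene.

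For surviving hits, remake the deletion or check cosegregation in a cross, then complement it, since deletions can disturb neighbouring genes. If a library strain is healthier than its gene's biology predicts, it may be suppressed, and the remake may die under prolonged stress even though the hit is real. Check viability early and late in treatment, and if cells die, use acute depletion with an earlier readout. Small but consistent effects are best pursued by competition against marked wild type over about 20 generations.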